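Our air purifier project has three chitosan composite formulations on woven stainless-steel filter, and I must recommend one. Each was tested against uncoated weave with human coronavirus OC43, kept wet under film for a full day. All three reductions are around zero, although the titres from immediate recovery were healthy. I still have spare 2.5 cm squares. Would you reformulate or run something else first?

First repeat the assay with three sterile plastic dishes, identically inoculated, covered, timed and washed. Subtract their mean log titre from baseline to get spontaneous decay, then subtract bare weave's from theirs to get steel's contribution. That contribution can reach four to five log with OC43, enough to hide three good formulations, though evidence beyond one filter material is lacking.

If your weave is active, let 75 µL dry uncovered on squares and plastic in the cabinet, allowing about three hours. Once bare weave and plastic give similar titres, rank the formulations against the weave.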